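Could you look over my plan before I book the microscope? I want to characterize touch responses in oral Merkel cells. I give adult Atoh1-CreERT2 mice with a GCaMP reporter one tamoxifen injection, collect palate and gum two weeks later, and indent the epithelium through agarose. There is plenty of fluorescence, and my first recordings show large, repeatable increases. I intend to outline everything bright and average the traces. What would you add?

I would establish whose signal you are averaging. In the adult mouth, most of what your driver labels may be other epithelial cells, probably keratinocytes. Indentation activates them too, sometimes more strongly than Merkel cells, so large, repeatable increases cannot establish identity.

First, costain palate and gum whole mounts for GFP and keratin 8, which marks Merkel cells. For each tissue, calculate the fraction of GFP-positive cells, or area, that also carries keratin 8. Finding GFP in many Merkel cells is insufficient, because that measures only coverage. The warning about your driver rests on little data, and a fraction near one would justify keeping it.

Otherwise, move to VGLUT3-Cre with GCaMP6f and repeat the stain. Raising the tamoxifen dose is unlikely to rescue specificity.

Next, replace your broad outlines with one per cell body, roughly 10 µm across. In gum, use clustered cells only, even with the new driver.

Finally, describe your current traces as coming from labeled epithelial cells, except where you can match a responder to keratin 8 staining.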